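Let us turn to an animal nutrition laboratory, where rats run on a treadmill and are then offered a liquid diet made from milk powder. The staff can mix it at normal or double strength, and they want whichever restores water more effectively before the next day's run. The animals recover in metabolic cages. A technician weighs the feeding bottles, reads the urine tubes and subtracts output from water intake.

Now, where else can water go? Unabsorbed milk sugar holds it in the bowel, and it leaves in the faeces. Double strength may send more that way, particularly after exercise, even in animals that usually handle milk. Our technician would score that loss as successful rehydration and might pick the wrong mixture.

So collect fresh faeces on each diet, weigh them, dry them and weigh them again. Subtract that water, along with urine and evaporation, from water intake. The exercise evidence is sparse and from humans, so let those weighings decide which mixture wins.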